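Two products in a flask have exactly the same mass, and the chemist wanted only one. This can happen when you link amino esters through a sulfamide using heat and excess base. The base probably plucks protons from the stereocentres, and they return on either face, giving a mixture of isomers.

Now think of sequencing the scraps of DNA removed during repair. A scrap lacking its end adapter can still be amplified, probably because the primer settles on similar bases inside it. Software trims those off, and you map a false cut. These cases share no chemistry, but in each the method creates a variant that wasn't there before.

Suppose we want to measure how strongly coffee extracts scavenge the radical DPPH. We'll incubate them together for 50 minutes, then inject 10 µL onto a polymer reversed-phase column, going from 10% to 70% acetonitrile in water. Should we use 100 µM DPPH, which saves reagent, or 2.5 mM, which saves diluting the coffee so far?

Ask what our least stable molecule has to endure before we see it. A step that we regard as mere handling may shift material from one form into another. The gradient is our hot base, or our amplification, and the variant is reduced DPPH-H. We would find too little radical and flatter the coffee.

You couldn't deduce the details from those examples. It is a fact about C18 systems that water-rich gradients consume DPPH, sometimes all of a 1 mM injection. On our polymer column, we can only suspect it. And we can't filter out the false product as we would suspect reads, because it's identical to the real one.

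So provisionally take 2.5 mM, where the loss should matter less. First inject DPPH alone, from 0.5 to 3 mM, under our own gradient. Follow the radical at 517 nm and DPPH-H at 330 nm, and plot their area ratio. In one C18 system it flattens near 2 mM. Find where ours flattens, rule out a saturated detector, and work above that concentration.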